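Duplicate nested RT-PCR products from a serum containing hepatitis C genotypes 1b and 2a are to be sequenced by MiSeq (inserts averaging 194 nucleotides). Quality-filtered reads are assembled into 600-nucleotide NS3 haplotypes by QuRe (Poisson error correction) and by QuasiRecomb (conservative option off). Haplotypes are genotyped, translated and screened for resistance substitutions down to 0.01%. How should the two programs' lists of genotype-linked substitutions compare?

The telling detail is that QuasiRecomb's conservative option is off. It will sample haplotypes from a model that allows mutation and recombination, producing a long tail of rare sequences, whereas QuRe corrects presumed errors and retains a smaller set. Both must also infer linkage, because a 194-nucleotide insert covers only a third of the haplotype.

Genotypes 1b and 2a differ at roughly 30% of positions, so their dominant sequences should separate readily. However, 0.01% is at or below the usual error level of RT-PCR and sequencing, so errors and chimeras can become apparently resistant haplotypes or attach a residue to the wrong genotype.

The lists should therefore agree on abundant substitutions and diverge considerably among rare ones. QuasiRecomb will probably report many more, while QuRe may both lose real variants and retain false ones. Keep calls found by both programs in both duplicates, check their linkage in the reads, and set the cutoff using a mixture of clonal transcripts, since both programs can accept the same PCR error.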